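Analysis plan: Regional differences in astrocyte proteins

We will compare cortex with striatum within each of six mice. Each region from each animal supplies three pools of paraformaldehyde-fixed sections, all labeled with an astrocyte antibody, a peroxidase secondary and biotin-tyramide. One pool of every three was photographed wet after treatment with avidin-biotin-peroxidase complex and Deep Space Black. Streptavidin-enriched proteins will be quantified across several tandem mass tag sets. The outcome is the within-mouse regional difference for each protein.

Inclusion. The photographed pools will enter the analysis. Reserving them for histology would sacrifice a third of the tissue, although such material can yield profiles much like those of unstained sections. The likely explanation is that heat and detergent strip avidin from the protein-bound biotin.

Preparation. Pools will be individually sonicated in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate and held at 99 °C for one hour. Equal amounts of cleared protein will be reduced, alkylated, captured in 2% SDS and digested on the beads. Each mouse's six pools will occupy separate, randomized channels in one set.

Verification. Existing support is narrow and does not cover low inputs or subtle effects on single proteins. We will therefore inspect unnormalized totals, principal components and a clustered heatmap. Within each mouse and region, we will compare log2(stained/unstained) with the log ratio between the two unstained pools. A consistent shift beyond that scatter will prompt a staining covariate.

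Estimation. Pools are technical replicates, so we will average them before testing the six paired differences.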